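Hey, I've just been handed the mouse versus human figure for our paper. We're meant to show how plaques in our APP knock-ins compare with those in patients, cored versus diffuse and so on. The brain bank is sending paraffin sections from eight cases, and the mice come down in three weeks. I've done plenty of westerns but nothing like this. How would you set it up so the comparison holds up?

I'd choose the mouse fixative carefully, then stain and score both species together using rules set in advance. Copying the bank's fixation can mislead you: paraformaldehyde, and probably formalin, can make knock-in plaques look diffuse after formic acid retrieval, while human plaques hold up. Ask the bank now for the region, section thickness, fixation time, post-mortem interval, pathological stage and a few practice slides. Compare cortex with cortex, and aim for six to eight mice plus a wild-type control.

Perfuse the mice with PBS and fix one hemisphere for 24 hours in Bouin's fluid, which keeps plaques solid. Buy it ready-made and don't let it dry out, as dry picric acid is explosive. Freeze the other hemisphere, except in a few mice where it goes into 10% neutral buffered formalin, since the effect's size in your line needs checking. Have a histology core embed them in paraffin and cut at the human thickness. Use these three weeks to find retrieval conditions that suit both species, borrowing an old mouse block if possible.

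Start with four minutes in 98% formic acid, a pan-Aβ antibody overnight and DAB detection, which avoids the autofluorescence of aged human brain. Antibody choice matters: 4G8 can be affected by the Arctic mutation if your line has it, while antibodies needing an intact N-terminus miss truncated Aβ, which is common in patients. Pilot two, including an Aβ42-specific one, but compare fixatives with an N-terminal antibody, as Aβ42 staining changes little. Put both species in every run, with no-primary controls and mouse-on-mouse blocking if needed. Stain adjacent sections with thioflavin S, without formic acid, to confirm fibrillar cores. Fluorescence with a lipofuscin quencher is better if you also want glial markers.

Scan at 20x with identical settings and sample systematically across the cortical depth in QuPath. Define diffuse, compact and cored plaques with example images, and count vascular amyloid separately. Score about 100 plaques per individual from coded crops, with a second person scoring a subset. Thin sections can miss cores, so expect to undercount them in both species.

For the figure, show matched images above plaque proportions and sizes, with one point per mouse or patient. Don't call anything that changes with fixative a species difference. State the fixatives, line and age, since you're comparing one stage of mouse pathology with usually end-stage disease.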